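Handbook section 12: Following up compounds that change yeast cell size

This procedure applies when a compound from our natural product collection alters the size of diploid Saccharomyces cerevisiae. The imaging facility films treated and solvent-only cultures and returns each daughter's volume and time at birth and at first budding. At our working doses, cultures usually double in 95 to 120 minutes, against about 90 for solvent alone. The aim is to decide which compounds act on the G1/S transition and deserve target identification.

Judge each compound by how it changes G1 duration among daughters born the same size. That duration barely depends on growth rate, whereas log volume gain equals growth rate times duration. A compound that only stretches doubling time from 90 to 120 minutes removes a quarter of the gain and would seem, by volume, to hasten G1/S.

1. Film untreated cells on carbon sources covering the treated growth rates, and confirm that plots of duration against birth size overlap. The independence is empirical and applies to doubling times of 86–124 minutes. Extending it to chemical slowing remains an assumption.
2. Keep only daughters born 100 minutes or more before the last frame, because later births selectively lose long G1 phases. Collect at least 100 per condition. Mothers may behave differently, so exclude them.
3. Take the range shared by the central 80% of treated and control birth volumes, and make ten bins of equal width. Small newborns normally wait longer, so unmatched comparisons mislead.
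4. Calculate treated minus control median duration in each bin, and average the differences. This score in minutes decides the call. Negative values suggest earlier G1/S, and positive values suggest a delay.
5. Run a rank-sum test per bin and pool the evidence with Fisher's method, initially requiring P below 0.001.
6. Score independent solvent controls identically. Their scatter reveals the false positive rate and sets the smallest effect worth pursuing.
7. Consult size-matched volume gain as a cross-check. Low gain with normal duration means impaired growth. Shorter duration without lower gain is probably noise. Longer duration with low gain is ambiguous in very slow cultures.
8. Confirm hits with 300 daughters, since some initial calls will be false. Before seeking a target, remember that a change in budding time could reflect bud emergence rather than commitment to division.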